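Dear student,

How can two bacterial strains differ sharply and still earn nearly the same score? Turn down a vital gene by degrees in each, and average the gap in their growth across all settings. If both collapse at everything but the gentlest setting, the one informative gap is swamped by all the places where none is possible.

Any summary behaves this way when it blends a part that can distinguish two groups with a part that is alike in both.

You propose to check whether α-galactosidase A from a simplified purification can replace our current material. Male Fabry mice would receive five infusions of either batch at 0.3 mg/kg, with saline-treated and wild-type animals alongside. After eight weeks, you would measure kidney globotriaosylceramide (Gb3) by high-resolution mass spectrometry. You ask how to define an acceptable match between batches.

Think of the Gb3 species as your range of settings. The non-hydroxylated ones are the gentle end, where batches can differ, because infused enzyme lowers them. Those with one or two extra hydroxyls happen to stay near saline levels in this organ, and so match in both groups. Including them pushes the batch ratio toward one. Since a match is what you hope for, you could accept a weaker enzyme without ever questioning the result.

Acquire all three classes, normalise to internal standard and protein, and sum each within every mouse. Set your acceptance margin beforehand on the ratio of geometric means for non-hydroxylated Gb3, and require its confidence interval to fall inside. If both batches bring that class down to wild-type levels, repeat at a lower dose. Report the mono- and di-hydroxylated classes separately, as storage that remains.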